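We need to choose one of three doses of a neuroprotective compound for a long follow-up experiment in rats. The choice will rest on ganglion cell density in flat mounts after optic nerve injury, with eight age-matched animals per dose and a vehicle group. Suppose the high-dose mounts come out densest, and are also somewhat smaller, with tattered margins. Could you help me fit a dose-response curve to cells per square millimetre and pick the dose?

Recalculate every density over the same stretch of retina before you fit anything. Rat ganglion cells thin out towards the margin, so mounts with less margin score higher, and that could pass for protection at your top dose.

Register the maps on the optic disc with superior upward, close the relief cuts, and keep only the area found in every mount across all four groups. Average each rat's density there. Show the whole-mount curve alongside for comparison, but choose your dose from the curve fitted to the common area.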